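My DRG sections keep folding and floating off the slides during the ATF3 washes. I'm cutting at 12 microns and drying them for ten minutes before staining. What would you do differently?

I would dry them much longer, since ten minutes is rarely enough for sections to bond to the glass. Assuming these are fixed cryosections, collect them on charged slides such as Superfrost Plus and dry them for one to two hours at room temperature, or 30 to 60 minutes at 37°C. Twelve microns is fine.

If they still lift, work through these in order:

1. The washes may be too rough. Lower the slides into a jar of PBS for three five-minute washes without shaking, and never pipette directly onto the tissue. Keep Triton at 0.1 to 0.3% in the block and antibody solutions, which is enough to reach nuclear ATF3, and leave it out of the washes.

2. The slides may have lost their adhesion through age or humidity. Try a fresh box.

3. The sections may not be landing flat, letting buffer get underneath. Cut at about -20°C with a fresh blade, flatten the surrounding OCT with a brush, and pick up onto a room-temperature slide.

4. Residual sucrose may be separating the ganglia from the OCT. After they sink in 30% sucrose, blot them and let them sit in OCT for 30 minutes before freezing.

If you use heat retrieval, try omitting it, because ATF3 often stains well without it in lightly fixed DRG. If it proves necessary, use citrate at about 80°C for 20 to 30 minutes.

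For a quick test, take spare sections through a mock wash series, comparing ten minutes with two hours of drying on both old and fresh slides. Look at them beforehand, as folds that are already there point to cutting or embedding. Should everything lift, fix the dried sections on the slide in 4% PFA for ten minutes, or switch to chrome alum gelatin slides.

Let frozen slides reach room temperature in their closed box before opening it, so condensation doesn't undo the drying.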